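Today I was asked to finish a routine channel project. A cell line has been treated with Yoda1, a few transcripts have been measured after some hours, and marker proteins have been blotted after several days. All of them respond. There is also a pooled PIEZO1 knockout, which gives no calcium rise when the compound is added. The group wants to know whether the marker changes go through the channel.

The knockout has been tested over minutes, while the markers take days. That leaves time for Yoda1 to act some other way, even on markers known to respond to calcium. Removing PIEZO1 often removes the slow effects as well, yet proteins can keep responding when early transcripts have largely stopped. Findings vary between labs, so I'll check each endpoint here.

I need knockout and scrambled-guide cells in parallel, several doses, vehicle at each harvest and at least three independent runs. I'll compare baselines, genotype the pool, verify calcium loss through the top dose at each passage, and make sure unrelated stimuli still work.

The central job is to divide each marker's log fold change over vehicle in the knockout by that in the control. This retained fraction is zero for complete dependence and one for none. It needs an uncertainty estimate and an experiment-matched test of the genotype-by-treatment interaction.

I'll credit PIEZO1 only with the part that disappears, backed by siRNA. Whatever stays could reflect functional cells in the pool, so calling it off-target must await validated null clones.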